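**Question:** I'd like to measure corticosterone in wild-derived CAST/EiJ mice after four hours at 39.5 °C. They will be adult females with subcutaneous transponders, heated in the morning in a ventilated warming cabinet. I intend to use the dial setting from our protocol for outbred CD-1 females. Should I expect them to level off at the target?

**Best answer:** Don't rely on it. That number summarises how other animals respond, and numbers moved between unlike cases keep predicting the case they came from. People modelling brain vessel malformations meet this when a vector dose that seems small for routine gene delivery causes far too many lesions, possibly in part because newborn vessels are so susceptible.

Your dial setting assumes the CD-1 difference between body and air. If CAST/EiJ mice maintain a bigger one, your hormone readings could reflect severe overheating. I can't tell you that they do, and their resting temperature won't either. C58/J mice rest cooler than C57BL/6J, yet top 40 °C in the 38.5 °C air that suits that strain. They hold 39.5 °C with the air a full five degrees lower.

Treat yours as uncalibrated. Start two or three about 5 °C below your usual setting, scan every five minutes until stable, and go up 0.5–1 °C only after they plateau too low. Agree limits with your vet, such as reducing the heat near 40 °C and removing and cooling any mouse at 40.5 °C or in distress. Keep the setting that holds each one at 39–40 °C throughout.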